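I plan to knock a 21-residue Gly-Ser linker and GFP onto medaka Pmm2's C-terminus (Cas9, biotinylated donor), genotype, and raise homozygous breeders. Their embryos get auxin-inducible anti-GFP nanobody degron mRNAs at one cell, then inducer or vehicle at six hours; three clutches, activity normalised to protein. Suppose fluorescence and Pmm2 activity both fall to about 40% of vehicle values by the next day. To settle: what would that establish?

Let's count the pools of enzyme first. An early embryo carries maternal protein and RNA, then adds its own. If the maternal share were untagged, GFP could vanish while activity stayed high. With homozygous breeders, however, both sources are tagged. Cleavage of the long linker could also leave active enzyme that the nanobody cannot reach, but a large pool of that would make activity fall less than fluorescence. We see both fall by about 60%, so it is unlikely to matter much.

Now we can compare the rates. The injected mRNAs have six hours to make the machinery, and auxin-driven degradation typically takes roughly tens of minutes to a few hours. We then allow about eighteen hours or more, which is ample. Meanwhile, the mRNAs decay and are shared unevenly among cells, and new Pmm2 keeps arriving. Limited degradation capacity could therefore explain the remainder without undermining the loss. Our average could mean 40% in every cell or a mixture of strongly and weakly depleted cells.

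Finally, we should look at the denominator. Vehicle embryos carry the same tag and machinery, so any cost of tagging or degradation without inducer is already in our baseline. If those together cost 20%, for illustration, the induced embryos would have 32% of wild-type activity. That would alter the absolute level while leaving the induced reduction intact.

We would therefore have established that adding inducer depletes endogenously tagged Pmm2 in these embryos within about a day, removing roughly 60% of its activity relative to vehicle, and that fluorescence reports the functional loss at that time. That is a working, inducible partial knockdown. Its duration and developmental consequences remain separate questions, and we would need wild-type embryos in the assay to express the remainder as a percentage of normal.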